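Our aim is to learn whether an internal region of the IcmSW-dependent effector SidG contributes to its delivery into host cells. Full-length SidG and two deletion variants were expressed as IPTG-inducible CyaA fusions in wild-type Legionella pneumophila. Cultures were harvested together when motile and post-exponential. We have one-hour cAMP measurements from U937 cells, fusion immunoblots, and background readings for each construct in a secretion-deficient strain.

We first considered whether harvest timing could bias the comparison. It does so when a ΔicmS strain is compared with its parent, because the mutant alone degrades DotL as growth ends and thereby loses general export capacity. Such experiments need early induction and collection during late exponential growth. Here the deletions lie in the effector, and every construct being compared is delivered by wild-type bacteria. IcmS is present to keep DotL stable, so the post-exponential data will be used without repeating the infections.

The immunoblots will be checked for intact fusions at comparable levels. Within each experiment, we will calculate (variant cAMP − its background) / (full-length cAMP − its background). We will then report the mean ratio and its uncertainty across independent cultures.

A reduced ratio with normal expression will indicate that the deleted region contributes to delivery, provided the fusion retains cyclase activity. It will not by itself establish that the region binds IcmSW. Poorly expressed variants will be reported as inconclusive.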